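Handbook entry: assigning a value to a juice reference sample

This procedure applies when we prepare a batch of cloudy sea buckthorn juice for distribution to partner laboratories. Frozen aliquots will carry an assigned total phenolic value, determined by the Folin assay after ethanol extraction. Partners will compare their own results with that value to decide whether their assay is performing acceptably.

The assigned value must be tied to the order of reaction and filtration. In this juice, nylon filtration before the reaction gives results about a fifth to a third below filtration afterwards, enough to make a competent partner appear to fail.

1. Thaw and mix several aliquots, then strain them through 400 mesh cloth. Mixing redistributes settled material, and straining removes coarse pulp.

2. Sonicate 1 mL of juice with 4 mL of absolute ethanol for 30 min, and leave the extract cloudy. Even after this extraction, early filtration lowers the result, and centrifuging at 10,000 rpm lowers it slightly more.

3. Run the complete Folin reaction in triplicate on well-mixed, uncleared extract. This is the choice that most needs to match between laboratories.

4. Prepare gallic acid standards, reagent blanks and a sample blank without colour reagent. The last accounts for the juice's own absorbance.

5. Pass every finished mixture through 0.22 μm Nylon 66 and read at 760 nm. Including standards and blanks gives them the same membrane exposure. Allow extra time, as unspun samples are said to filter slowly.

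6. Convert blank-corrected absorbance to concentration with the standard curve. Multiply by five for the extraction, and by any further dilution, to express the result per volume of juice.

7. If partners need to clarify first, split representative extracts and assay both orders in triplicate. For the clarified portion, spin at 4000 rpm for 10 min and use the same membrane, which matches filtration alone. Agreement permits either order. Otherwise, list a separate value for clarified extract. Do not supply a conversion factor, because the gap differs between samples.

8. Describe the value as specific to this procedure, since its closeness to the true phenolic content is unknown. Issue the batch with the mean from step 6 and the instruction to filter only after colour development.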